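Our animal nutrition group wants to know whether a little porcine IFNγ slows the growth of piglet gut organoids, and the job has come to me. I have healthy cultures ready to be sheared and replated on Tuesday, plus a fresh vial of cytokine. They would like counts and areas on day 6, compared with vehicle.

I'll keep IFNγ out of Tuesday's medium. In mouse intestinal organoids, even 0.25 ng/mL impairs establishment right after shearing, but not after 90 minutes of rest. That loss would masquerade as poor growth, and vehicle cannot correct an interaction between injury and cytokine. I'll wait 24 hours, count, then treat for only four days, since five may deplete stem cells. Pig tissue needs its own timing check, so I'll pilot immediate and delayed dosing with matched vehicles. If delayed wells also lose organoids, I'll wait longer or dose lower.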